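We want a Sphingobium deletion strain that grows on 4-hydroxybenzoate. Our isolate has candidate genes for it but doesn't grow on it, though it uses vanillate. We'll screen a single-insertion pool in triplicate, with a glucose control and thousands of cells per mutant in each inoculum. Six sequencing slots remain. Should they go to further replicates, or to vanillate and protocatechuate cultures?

Random loss of mutants would argue for replicates, but your inocula are large enough to allay that.

More important is that you're ranking solitary mutations where the ordinary cell makes no headway. Even marginal growth then earns a towering score, and repetition cannot reveal what a pair would achieve. You could confirm your best repressor very precisely, delete it and get little growth, probably because another still silences part of the route. This is documented for just one pair, so it's only a suspicion for Sphingobium.

Choose the related aromatics, which may expose a partner. Among regulators exceeding fitness 1 and a t-score of 4 on your target, seek one that is strong on those compounds but not glucose, with complementary catabolic genes next door. Delete it and the top repressor separately and together from the start, as it may contribute only in the double. Replicated growth curves against the parent on all three aromatics should tell you whether the second deletion is worth keeping.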